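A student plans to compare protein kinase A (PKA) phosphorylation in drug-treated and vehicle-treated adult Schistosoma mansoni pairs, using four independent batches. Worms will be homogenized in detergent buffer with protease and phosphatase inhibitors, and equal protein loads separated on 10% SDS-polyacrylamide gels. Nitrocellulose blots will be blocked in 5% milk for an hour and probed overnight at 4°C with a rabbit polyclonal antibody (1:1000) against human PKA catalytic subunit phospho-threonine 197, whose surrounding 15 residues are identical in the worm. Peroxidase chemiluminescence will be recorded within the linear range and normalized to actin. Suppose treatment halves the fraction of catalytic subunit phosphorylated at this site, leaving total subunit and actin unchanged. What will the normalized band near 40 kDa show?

Let's imagine that the band barely changes although loading, actin and exposure all look fine. Working backwards, we would suspect antibody specificity, which none of those checks can see. The antibody might bind unphosphorylated PKA or another worm protein near 40 kDa.

How much would that take? If a fifth of the vehicle signal were unchanging background, we would read 0.6 instead of 0.5. To hide the effect, background would have to dominate. That is unlikely, because the surrounding 15 residues are identical, such antibodies are normally selected for phosphate dependence, and this site is usually heavily phosphorylated, giving a strong true signal. Many related kinases also run at other sizes. A phosphatase-treated sample would confirm phosphate dependence, but we have no particular reason to expect failure.

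We might also wonder about milk, since casein is a phosphoprotein. However, this antibody recognizes phosphothreonine within a specific sequence, and modest competition would weaken both lanes proportionally, preserving the ratio.

With phosphatases inhibited, detection linear, and total subunit and actin unchanged, we expect the normalized band near 40 kDa in treated worms to be about half as intense as in vehicle-treated worms.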